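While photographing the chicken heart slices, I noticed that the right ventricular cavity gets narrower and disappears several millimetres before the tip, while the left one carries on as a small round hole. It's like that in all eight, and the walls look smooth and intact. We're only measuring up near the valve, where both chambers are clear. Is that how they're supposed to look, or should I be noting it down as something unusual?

Yes, that's how they're supposed to look. In a chicken, the left ventricle forms the tip of the heart, while the right ventricle wraps around its side like a pocket and ends sooner. As you slice towards the tip, the right cavity narrows from a crescent to a slit and disappears, leaving only the small, round left cavity.

You don't need to record it as unusual, and it won't affect your measurements near the valve. Just measure at the same level in all eight. Birds have a muscular flap for the right atrioventricular valve, so take care not to count that as part of the outer wall.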